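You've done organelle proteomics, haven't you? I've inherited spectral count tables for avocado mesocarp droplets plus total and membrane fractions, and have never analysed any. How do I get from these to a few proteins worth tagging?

I haven't done bench work myself, but the analysis is manageable in a spreadsheet: compare proteins by their abundance in droplets and their enrichment over both other fractions.

1. Remove decoys, keratins and trypsin, and group isoforms that share peptides.
2. Keep proteins with at least two unique peptides and roughly ten droplet spectra in total, detected in most replicates.
3. Add 0.5 to each count to handle zeros, then divide by that sample's total. Dividing by protein length, as in NSAF, helps compare abundance between proteins.
4. Calculate droplet/total and droplet/membrane ratios, and sort by the smaller one. Start with a cutoff of about threefold, trusting 40 spectra versus 4 more than 4 versus 0.
5. Check where known proteins land. The lipid droplet-associated proteins (LDAPs), which may be annotated as small rubber particle proteins, should be abundant in droplets. Scarce oleosins are normal in mesocarp. Raise your cutoff if ER, plastid or glycolytic markers pass. If LDAPs are abundant but unenriched, the data may still be usable, since coat proteins can spill into the controls in crude preps. In that case, try ranking by droplet abundance, setting aside obvious contaminants and using ratios to break ties.
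6. Look up Arabidopsis homologues of the top twenty, and pick about five, favouring those that are abundant and consistently enriched. Include an unknown or two, even if a very abundant one misses the ratio cutoff. Watch for fibrillins, since plastoglobules also float.

Without replicates, treat the ranking as exploratory and skip p-values. Also ask whether the tables are already normalized, because these steps assume raw counts.

The quickest test is transient expression in Nicotiana benthamiana leaves, with a neutral lipid stain and DGAT1 coexpression to boost droplet numbers. Try tags at both ends before rejecting a candidate.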